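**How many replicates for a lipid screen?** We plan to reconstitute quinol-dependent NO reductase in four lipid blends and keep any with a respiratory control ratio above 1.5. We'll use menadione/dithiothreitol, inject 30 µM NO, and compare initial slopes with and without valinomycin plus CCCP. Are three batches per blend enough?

**Best answer:** Your cutoff assumes that the additives change only one thing. When a reagent also touches a second process feeding the readout, both effects get credited to the first, and every replicate repeats the error. Ferrostatin-1, for instance, blocks a form of cell death, but can also lower prostaglandin release from healthy cells, exaggerating how much release depends on that death pathway.

Your additives are aimed at the gradient but also reach the enzyme. If they slow it by 30%, a true ratio of 2 reads 1.4, and you discard a good blend.

Valinomycin does directly inhibit at least one quinol-dependent NO reductase by about that much. Assay yours in detergent, where no gradient forms, with each ionophore, both together, and solvent. Then screen with a non-inhibitory protonophore alone, starting with 10 µM CCCP. Take both slopes at the same NO concentration, around 5–10 µM, since NO above about 20 µM can preferentially suppress the uncoupled rate. Run three pilot batches that way, and let their scatter set your final number.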